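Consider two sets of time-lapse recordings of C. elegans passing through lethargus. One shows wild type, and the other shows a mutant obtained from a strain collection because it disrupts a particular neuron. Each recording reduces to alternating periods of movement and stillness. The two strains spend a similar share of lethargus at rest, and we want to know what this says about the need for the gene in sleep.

Calling the gene dispensable would mistake the effect of a strain for the effect of one mutation. A stock inherits all the variants fixed during its history, so the measured difference is

D = G + B + e,

where G is the mutation's effect in a wild-type background, B is the further effect of the stock's background in that mutant, and e is sampling error. More worms shrink e alone. If B opposes G, D can approach zero despite a real deficit. Stock-center ceh-17(np1), which carries fln-2(ot611), behaves this way.

To find G, we must remove B. Genotype fln-2 in all strains, including controls and crossing males. Backcross to verified wild type, confirming retention of the target and loss of ot611. Then record all three lines under matched conditions. Outcrossed mutant minus wild type estimates G, and stock minus outcrossed mutant estimates B.

To obtain those quantities, subtract frames taken two seconds apart and count changes under 1% of body size as quiescent. Validate this with paralyzed worms and awake larvae, since confinement can induce sleep. Compute quiescent frames over total frames in ten-minute windows. Label quiescent runs over six seconds as sleep and the rest as motion. Report bout durations, transitions and lethargus length, and check locomotion outside lethargus.

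A total also discards the order of bouts, whereas wild-type sleep lengthens after longer activity. To recover that information, fit

sleep duration ~ preceding motion duration × genotype + (1 | animal).

The last term accounts for repeated bouts, and the interaction tests whether slopes differ. The relationship is impaired in both stock and outcrossed ceh-17 animals.

Since B combines every variant removed, implicating fln-2 requires reintroducing it alone. Rescue or a second allele supports assigning G to the gene, and assigning it to a neuron requires cell-specific manipulation. Masking is established for one stock in lethargus. Elsewhere B may be zero, and a negative result in a verified background remains informative.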